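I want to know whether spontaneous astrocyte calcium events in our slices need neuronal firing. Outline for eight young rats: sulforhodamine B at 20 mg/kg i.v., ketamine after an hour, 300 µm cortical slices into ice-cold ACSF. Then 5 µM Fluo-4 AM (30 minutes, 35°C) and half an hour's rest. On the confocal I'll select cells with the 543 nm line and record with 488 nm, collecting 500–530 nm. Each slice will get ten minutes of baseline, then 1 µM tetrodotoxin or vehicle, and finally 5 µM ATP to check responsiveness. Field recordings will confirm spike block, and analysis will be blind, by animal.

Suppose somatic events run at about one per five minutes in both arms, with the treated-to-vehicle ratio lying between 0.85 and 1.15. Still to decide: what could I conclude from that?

My first question is whether the toxin arrives fast enough. At 1 µM, tetrodotoxin is roughly a hundred times the concentration that half-blocks cortical sodium channels. Diffusion across 150 µm takes around a minute, or several allowing for binding and bath exchange, so counting from confirmed field block covers that.

Could the drugs given in vivo have already silenced the neurons? Ketamine leaves thin tissue over minutes to tens of minutes, against at least an hour in ACSF, so little should remain. Sulforhodamine B is meant to stay in the astrocytes, but it emits near 580 nm, well outside my collection window, and is the same in both arms.

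Then I wonder whether events are too scarce to reveal a fall. Ten minutes gives about two per cell, so a rough twenty cells per slice yields forty, and eight rats yield hundreds per arm. Losing half would be obvious, and the ATP response checks that the indicator can still report a rise.

I would conclude that spontaneous somatic calcium events in these slices largely do not require neuronal action potentials. If 0.85 to 1.15 is the confidence interval, blocking firing reduces their frequency by at most about 15%. That leaves open a role for spike-independent transmitter release, and does not extend to fine processes or the intact brain.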